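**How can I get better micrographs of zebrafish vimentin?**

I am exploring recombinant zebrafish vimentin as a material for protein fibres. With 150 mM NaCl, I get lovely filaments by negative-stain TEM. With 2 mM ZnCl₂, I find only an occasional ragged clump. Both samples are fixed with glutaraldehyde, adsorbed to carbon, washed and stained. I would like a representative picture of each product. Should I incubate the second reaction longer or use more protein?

**Best answer:** Your grids become sparse when the salt is millimolar zinc. Zinc can assemble vimentin into bundles big enough for a light microscope while leaving little on a grid, even after fixation. They probably fail to stick or get washed off, although that explanation is untested. Before changing the reaction, look at it where it forms.

Put 5 µL of 10 µM protein, in 5 mM PIPES at pH 7.0 with 0.1 mM DTT, on a slide. Stir in 5 µL of 4 mM ZnCl₂, add a coverslip, and keep it from drying for 15 minutes at room temperature. Without rinsing, scan broadly for long fibres by differential interference contrast. Compare with protein alone and zinc alone, then repeat with one part FITC-labelled vimentin to four parts unlabelled to check that any fibres contain protein.

This behaviour is best documented for hamster vimentin, so try several zinc concentrations with your fish protein, including 2.5 mM. Stay with TEM for the NaCl picture, since those filaments are too thin to resolve optically.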